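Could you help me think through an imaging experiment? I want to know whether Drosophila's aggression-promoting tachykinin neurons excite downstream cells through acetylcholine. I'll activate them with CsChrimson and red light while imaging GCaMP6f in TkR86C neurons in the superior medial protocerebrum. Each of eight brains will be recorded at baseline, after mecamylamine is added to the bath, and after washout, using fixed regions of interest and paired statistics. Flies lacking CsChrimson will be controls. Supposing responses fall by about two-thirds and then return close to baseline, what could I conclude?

Picture the session as one of your TkR86C neurons experiences it. At baseline, red light fires the tachykinin neurons, transmitter arrives and its calcium rises. Your flies lacking CsChrimson show whether light alone does that. Over the next minutes, mecamylamine seeps in and blocks its nicotinic channels, so the same input depolarises it less. During washout, the drug slowly leaves.

Meanwhile, the cell is ageing in saline, being illuminated and having its bath disturbed. Could that cost it two-thirds of its response? A bleached or failing cell should be weaker still by the last recording, yet yours recovers. Washout also disturbs the bath at least as much as adding drug, so neither explanation fits well.

The cell cannot tell you who released the acetylcholine, though. Its neighbours are bathed in drug too, so a cholinergic relay would give the same result. That limits only a claim of direct connection.

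You could conclude that the tachykinin neurons excite these TkR86C cells largely through nicotinic acetylcholine signalling. This fits acetylcholine being their co-transmitter, without proving a monosynaptic link. The remaining third could reflect incomplete block or other transmission, so I wouldn't assign it to tachykinin on this evidence.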